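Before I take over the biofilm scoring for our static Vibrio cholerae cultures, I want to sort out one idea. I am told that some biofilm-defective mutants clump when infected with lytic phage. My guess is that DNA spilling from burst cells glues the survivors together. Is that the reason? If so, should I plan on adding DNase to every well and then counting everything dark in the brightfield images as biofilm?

DNA is a candidate, but nobody has shown that it is responsible. Protein adhesins could be the glue, or released polymers could push cells together. Wild type also lyses without forming these aggregates, so lysis alone does not explain the strain difference. I cannot count on DNase removing them, and it could alter real biofilm too.

The firm part is that some mutants aggregate with at least one phage, including cells unable to make the matrix polysaccharide VPS. A clump therefore does not demonstrate VPS-dependent biofilm, and I can test my scoring without knowing the cause.

I will follow infected ∆vpsL and wild type through a whole run and compare their masks and scores with and without an upper limit on object area. A null that is already near zero needs no limit. Otherwise, I will choose one that drops its aggregates and keeps wild-type biofilms, apply it everywhere, and turn to matrix labeling if no value does both. I am leaving DNase out of the plan and putting the infected null in.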